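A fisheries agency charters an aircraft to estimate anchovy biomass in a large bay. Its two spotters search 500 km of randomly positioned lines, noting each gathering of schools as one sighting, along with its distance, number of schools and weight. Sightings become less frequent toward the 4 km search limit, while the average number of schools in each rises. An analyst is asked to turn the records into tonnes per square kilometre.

**Why might a well-fitting detection function give the wrong answer?**

The spotters may record a close gathering in pieces and a remote one as a whole. This looks just like overlooking small gatherings at range, so the model restores fish that were never lost. Adding size as a covariate cannot repair a unit that changes with distance.

**What should the analyst examine before choosing a model?**

She should chart total schools and total tonnes in equal bands, say 0.5 km wide, because grouping alters neither. Level totals point to regrouping and call for a strip transect. Falling totals call for a narrower strip or a detection function, ideally for individual schools. Bootstrapping lines shows whether chance could be hiding a fall.

**Suppose totals are level to 4 km and that strip contains 2,000 tonnes. What should she report?**

Density is biomass divided by twice the half-width times line length: 2,000/(2 × 4 × 500) = 0.5 tonnes per square kilometre. She should attach a bootstrap interval, check that 2 km and 3 km half-widths agree, and present it as an index, since some schools may be missed at every distance.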